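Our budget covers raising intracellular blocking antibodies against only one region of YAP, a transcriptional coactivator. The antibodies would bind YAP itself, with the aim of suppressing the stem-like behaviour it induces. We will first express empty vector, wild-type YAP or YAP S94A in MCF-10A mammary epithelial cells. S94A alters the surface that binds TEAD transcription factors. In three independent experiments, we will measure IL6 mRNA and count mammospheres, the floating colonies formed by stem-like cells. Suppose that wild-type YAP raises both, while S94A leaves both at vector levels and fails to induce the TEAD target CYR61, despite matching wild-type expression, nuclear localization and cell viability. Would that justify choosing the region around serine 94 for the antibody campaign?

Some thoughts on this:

What else might S94A disturb besides TEAD binding? The same surface could contact another partner, so losing CYR61 alongside IL6 and mammospheres would not prove that TEAD drives all three. But does the choice depend on that? The antibodies will bind YAP itself. Whichever partner needs that surface, covering it should interfere with the interaction. The ambiguity would matter for a campaign against TEAD, but it leaves this target region unchanged. The same holds if the substitution also removes a phosphorylation site, since that still points to this location.

Could the mutation simply wreck the protein, making the location meaningless? This part of YAP is largely disordered until it binds a partner, so there is no large folded core for a serine-to-alanine change to destabilise. The change removes one hydroxyl group that makes hydrogen bonds at the interface. With expression and nuclear localization also matching wild type, a local binding defect is much the likeliest explanation.

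Might the sphere counts mislead me? Mammospheres reflect survival, proliferation and some aggregation as well as stem-like capacity. Matched viability argues against the mutant merely being toxic, and the empty vector accounts for introducing the construct. IL6 provides a separate molecular readout, although it may lie in the same causal chain. A complete return to vector levels across three experiments would be strong enough for ranking a region.

Can an antibody reproduce what the mutation does? It has to fold inside the cell and compete with natural partners, but those hurdles apply to any region chosen. An exposed, flexible segment is a reasonable epitope, and an antibody footprint is large enough to cover the critical contacts around this residue.

Yes, that result would justify choosing the region around serine 94, and I would go ahead on that basis. I am fairly confident, because it would show that this surface is needed for the very behaviour you want to suppress.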